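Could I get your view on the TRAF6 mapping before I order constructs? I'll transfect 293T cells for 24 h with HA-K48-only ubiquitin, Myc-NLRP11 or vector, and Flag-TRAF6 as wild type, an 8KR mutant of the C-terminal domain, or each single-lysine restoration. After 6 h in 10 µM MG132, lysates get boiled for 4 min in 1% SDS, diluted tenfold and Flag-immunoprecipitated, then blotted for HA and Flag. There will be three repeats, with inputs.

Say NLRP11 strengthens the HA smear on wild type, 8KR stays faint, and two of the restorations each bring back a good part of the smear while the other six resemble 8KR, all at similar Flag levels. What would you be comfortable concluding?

A wrong map could arise if the smear belonged to a TRAF6 partner, which inputs and Flag levels would not reveal. However, boiling in 1% SDS disrupts noncovalent complexes. A partner would have to reassociate substantially after dilution and do so according to individual TRAF6 lysines, which is unlikely.

Alternatively, 8KR might be faint because it misfolds or binds NLRP11 poorly, with the restorations repairing recruitment so that lysines elsewhere become modified. Similar expression does not exclude this. Yet arginine preserves charge, and two separate single restorations would each have to repair the defect. Two alternative acceptor sites explain the pattern more simply.

Finally, a restored lysine might accept ubiquitin only because the preferred sites are missing. The six negative restorations argue against indiscriminate use of any available lysine, although restoration shows sufficiency rather than how much each site is used in wild type.

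The design is sound to order. The result would support the conclusion that NLRP11 promotes TRAF6 ubiquitination, consistent with K48 linkage, and that these two lysines are the likely main acceptors among the eight tested, each sufficient for a substantial part of the signal in this overexpression system. Adding the corresponding double KR mutant on the wild-type background would test whether they are also necessary. The result would not imply that NLRP11 is itself the ligase.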